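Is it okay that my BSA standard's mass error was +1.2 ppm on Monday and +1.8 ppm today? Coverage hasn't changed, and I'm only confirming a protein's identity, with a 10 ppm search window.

Yes, that's fine. A 0.6 ppm shift over a few days is normal drift, both readings sit comfortably inside your 10 ppm window, and unchanged coverage suggests the system is performing as before. Run your sample with the same settings.

Keep logging the BSA result, and recalibrate on the usual schedule, or sooner if the error climbs steadily towards about 5 ppm.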